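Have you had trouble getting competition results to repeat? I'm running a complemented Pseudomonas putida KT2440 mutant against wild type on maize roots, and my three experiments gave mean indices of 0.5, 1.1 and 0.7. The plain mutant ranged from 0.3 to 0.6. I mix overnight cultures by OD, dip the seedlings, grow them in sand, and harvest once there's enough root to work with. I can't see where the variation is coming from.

My best bet is the variable harvest time. A competitive index compounds while the populations grow, so harvesting by root size makes runs hard to compare. Your spread is common, and three experiments can't yet distinguish partial from full rescue.

I'd tighten these, in order:

- Fix the harvest day, say day seven, and start with seedlings of similar root length. Weigh the sand and water, and sample the same root segment each time.
- Plate each inoculum and divide the output ratio by that measured input. Equal OD doesn't guarantee equal live cells, especially if only one culture contains antibiotic. Wash cultures of the same age before mixing.
- If the complement is on a plasmid, patch about 50 recovered colonies of that strain to check retention. If loss is substantial, move to a single copy with mini-Tn7.

Check your notes first. If the mutant and complemented indices were lowest in the longest runs, timing is the likely cause, although plasmid loss also worsens with time. If the complemented strain did best in the longest runs, add a later harvest, since plasmid rescue can lag behind the defect in leaves and might on roots too. If it varied regardless of timing, suspect its inoculum or construct.

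Next time, use eight to ten plants per mix and include wild type against marked wild type, which shows the assay's own noise. Analyse log indices, comparing complement with mutant within each run.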